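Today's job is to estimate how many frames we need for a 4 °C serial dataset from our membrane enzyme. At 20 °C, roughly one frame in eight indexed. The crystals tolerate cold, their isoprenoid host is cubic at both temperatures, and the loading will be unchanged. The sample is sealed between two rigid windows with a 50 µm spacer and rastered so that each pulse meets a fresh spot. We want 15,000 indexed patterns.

Should I expect extra hits in the cold? That can happen with a freely extruded cubic phase, which stiffens, widens and forms lumps under the pulses, lengthening the beam path. Our sample sits between windows, though, and the spacer sets its thickness at either temperature. With the same loading, each shot should meet the same average number of crystals. I will use the warm yield as usual: 15,000 divided by one-eighth is 120,000 frames. I will add our normal margin and watch the running count during collection.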